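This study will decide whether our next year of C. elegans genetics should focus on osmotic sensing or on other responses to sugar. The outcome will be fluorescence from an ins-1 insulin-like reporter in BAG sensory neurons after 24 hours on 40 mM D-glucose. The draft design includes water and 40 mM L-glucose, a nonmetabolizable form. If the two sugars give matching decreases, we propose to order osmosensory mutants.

Matching decreases will not determine the order. At this dose and duration, both glucoses suppress the worm BAG reporter while equimolar sorbitol does not, so the draft rule would send us after the wrong pathway. We will run a concurrent 40 mM sorbitol arm and report confidence intervals for each glucose versus water and versus sorbitol. Osmosensory work will require similar responses to all three solutes, confirmed with an unrelated one. If both glucoses differ from both references, we will adopt sorbitol as the osmotic baseline and pursue nonosmotic sugar responses.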